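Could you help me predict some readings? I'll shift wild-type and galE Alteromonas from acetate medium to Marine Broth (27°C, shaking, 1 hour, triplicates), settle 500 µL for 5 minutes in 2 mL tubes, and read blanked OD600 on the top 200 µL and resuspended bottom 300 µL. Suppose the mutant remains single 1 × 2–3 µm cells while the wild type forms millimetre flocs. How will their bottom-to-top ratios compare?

Five minutes of settling detects only large particles, so tiny mutant clumps could pass for free cells. That would matter if the mutant formed microaggregates, but yours remains single cells. These sink roughly tens of micrometres in that time, which is negligible in a column several millimetres deep. Its two fractions should read alike, giving a ratio near 1.

Millimetre flocs should reach the bottom within a minute or so, making the wild-type ratio clearly higher. As a rough guide, if half its turbidity settles into the bottom 300 µL, the ratio will be about 2.7, and if 80% settles, about 8. Expect more scatter among wild-type triplicates, since flocs resuspend unevenly.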